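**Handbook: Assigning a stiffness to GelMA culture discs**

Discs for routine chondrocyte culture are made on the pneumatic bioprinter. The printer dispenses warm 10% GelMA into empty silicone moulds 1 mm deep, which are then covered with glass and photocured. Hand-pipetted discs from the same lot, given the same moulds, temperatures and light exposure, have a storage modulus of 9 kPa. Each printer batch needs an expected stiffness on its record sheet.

GelMA deposited within a gelatin microparticle bath can end up over tenfold softer than a casting, probably because captured particles melt and leave voids. Here the ink enters empty moulds and meets no particles. These discs are simply castings filled by machine, so the ordinary reference value applies.

1. Confirm that the lot, concentration and curing conditions match the reference, because each can change the modulus.
2. Reject discs with bubbles or incomplete edges, because the reference describes intact gel.
3. Enter 9 kPa as the expected G′, without any correction. Mark it as taken from hand-pipetted discs so that its source is clear.
4. Spot-check discs from about three batches against hand-pipetted controls to catch drift in preparation. Test 8 mm punches at 37 °C, 1% strain and 0.1 rad/s, using sandpaper-faced plates to prevent slip.
5. Establish a new reference whenever the lot or fabrication route changes. In particular, measure the finished discs directly if production ever moves into a support bath.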